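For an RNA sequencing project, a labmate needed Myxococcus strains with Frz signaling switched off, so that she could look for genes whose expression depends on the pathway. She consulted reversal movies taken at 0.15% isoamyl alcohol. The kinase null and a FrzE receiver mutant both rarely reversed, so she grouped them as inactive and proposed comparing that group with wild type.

This grouping may pool opposite signaling states and blur the expression differences she wants. The receiver is inhibitory, and losing it under strong stimulation nearly stops reversals, probably through excessive signal.

Before sequencing, she should film all three strains at doses from zero through the plateau, looking for mutant reversals above wild type at the low end. She should also remove the amplifier FrzZ from the receiver mutant and repeat the high dose. If weakening the pathway brings reversals back, that mutant belongs in its own, probably overactive, group.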